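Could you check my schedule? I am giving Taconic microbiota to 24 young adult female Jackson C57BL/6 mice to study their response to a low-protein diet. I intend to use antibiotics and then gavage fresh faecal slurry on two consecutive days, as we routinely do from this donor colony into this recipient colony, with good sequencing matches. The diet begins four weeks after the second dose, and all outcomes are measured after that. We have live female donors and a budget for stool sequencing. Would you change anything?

Your gavage plan is suitable. Delivery speed becomes a problem when treatment begins within a few days of transfer. Gavaged mice take about a week to resemble their donors, so an early treatment acts on a partial community, and sharing a cage with a donor shortens that wait to about a day. Your diet starts after four weeks, well after stool communities from the two routes should have converged. You also already know that this direction works. Go ahead as follows.

1. Collect baseline faeces from both colonies so that you can identify the variants that distinguish them.
2. Set aside untreated controls from each colony and a Jackson group that will receive antibiotics alone.
3. Give ampicillin at 1 g/L, neomycin at 1 g/L and vancomycin at 0.5 g/L in drinking water for seven days. Follow with one day of plain water.
4. Gavage fresh donor slurry on two consecutive days at your usual approved dose. Caecal material performs similarly, so there is no reason to switch.
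5. Collect stool weekly, including just before the diet begins, and sequence it with the controls.
6. Using the untreated mice, score each variant by adding its log2 donor-to-recipient abundance fold change to its log2 prevalence ratio. With an adjusted differential-abundance P below 0.05, scores above 4 identify donor markers and scores below −4 identify native markers.
7. Make your routine composition check. Recipients should carry nearly as many donor markers as the donors do and few native markers. Their unweighted UniFrac distances should place them nearer the Taconic controls than the Jackson controls.
8. Randomise cages to the low-protein or control diet at week four, handle the groups alike, and keep sampling.

Pairing every recipient with a donor would use extra animals and cages to gain a few days that your schedule does not need.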